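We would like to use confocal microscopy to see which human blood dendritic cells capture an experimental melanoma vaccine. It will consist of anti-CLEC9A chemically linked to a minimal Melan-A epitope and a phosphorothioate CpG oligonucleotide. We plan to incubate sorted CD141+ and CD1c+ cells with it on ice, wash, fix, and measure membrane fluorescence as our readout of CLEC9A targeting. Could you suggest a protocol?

A fluorescent rim shows that the conjugate bound, but not which part of it did the binding. On C57BL/6 mouse dendritic cells, OVA257–264 coupled to anti-DEC205 binds independently of the receptor, even on ice, and attached CpG 1668 adds a separate route. That behaviour is unproven for your epitope, receptor and species, so build the check into the imaging.

1. Prepare bare anti-CLEC9A and versions carrying peptide alone, CpG alone and both. For each conjugate, make an isotype with the same cargo at similar loading. These controls matter most, because a bare isotype cannot reveal cargo binding.

2. Titrate to a subsaturating dose. The 30 nM that suits anti-DEC205 conjugates is a reasonable starting point.

3. Divide the receptor-high CD141+ cells and receptor-low CD1c+ cells into aliquots. Add buffer, 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide.

4. Wait 15 minutes, then stain on ice, wash and fix. Use the same detection method and microscope settings throughout, and quantify fluorescence per cell.

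5. Look for a conjugate that follows the bare antibody's pattern, is fully blocked by unlabelled antibody, and has a dark isotype partner. Extra staining shared with the loaded isotype points to the cargo. With CpG attached, a lone competitor may do little even when its route is active.

6. If the peptide adds binding, first try a genetic fusion with the antigen or a longer peptide. Both cure the peptide effect in the mouse ovalbumin system. Attached CpG restores off-target binding to that fusion, so repeat the panel on your finished construct.

Keep chemical coupling for any cargo that adds no binding, and score membrane fluorescence as CLEC9A targeting for the constructs that pass step 5.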